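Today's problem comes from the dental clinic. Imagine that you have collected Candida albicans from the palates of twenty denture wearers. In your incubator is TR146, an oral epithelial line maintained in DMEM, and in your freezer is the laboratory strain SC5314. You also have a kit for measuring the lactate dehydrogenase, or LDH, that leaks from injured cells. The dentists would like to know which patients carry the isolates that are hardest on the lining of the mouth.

Start with RPMI-1640 as your candidate infection medium, and test it beside DMEM before committing the collection.

Why question a medium your cells like? The fungus has to respond to it too. Injury requires hyphae and the candidalysin they secrete, and most vaginal isolates filament poorly in DMEM without serum. SC5314 is unusually ready to filament, so its success tells you little about the rest. That knowledge rests on vaginal isolates and a single cell line, A431. Whether your oral isolates behave similarly is something you must check.

Take a handful of them, plus SC5314. Put about 50,000 epithelial cells in each well of a 96-well plate and grow them to confluence with 10% serum. Withdraw the serum overnight, with half the wells in each medium. Next morning, give every well 100 microlitres of its own medium, free of serum and phenol red, and another 100 microlitres of the same medium carrying the yeast. You want one yeast for every hundred cells, so 50,000 cells need a suspension of 5,000 yeasts per millilitre. Leave some wells uninfected in each medium.

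After 24 hours at 37°C in 5% CO₂, spin gently and measure LDH in the supernatant. Subtract the matching uninfected value from both isolate and reference, divide the first by the second, and multiply by 100. Keep those controls on the same plate.

Now go to the microscope. Are the uninfected sheets intact? Have the isolates made hyphae? Adopt the medium in which both answers are yes and the isolates repeatedly rise above background. If only SC5314 responds, keep questioning the conditions. Please don't reach for serum, which brings its own LDH and drives even reluctant isolates into hyphal clumps.

Finally, run all twenty on several separate days, and give the dentists a ranking based on measured damage.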